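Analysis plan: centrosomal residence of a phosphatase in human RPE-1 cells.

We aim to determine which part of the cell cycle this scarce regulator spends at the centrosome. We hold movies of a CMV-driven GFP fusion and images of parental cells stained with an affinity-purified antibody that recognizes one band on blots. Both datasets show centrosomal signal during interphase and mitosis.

The existing images will not determine timing. Overproduction can make a visitor look resident, and the antibody could bind a permanent coiled-coil protein that comigrates with the phosphatase. Two unrelated errors would then give matching answers.

The primary data will be movies of cells with mNeonGreen inserted at the endogenous locus, under the native promoter. We will confirm insertion by genomic PCR and compare growth and mitotic duration with parental cells. Weak signal will be addressed with tandem, differently encoded mNeonGreen copies, never with increased expression.

Gentle imaging with red tubulin will begin in interphase. Taking nuclear envelope breakdown as zero, we will record each appearance or disappearance (t), anaphase onset (A) and cytokinesis (C). Events before anaphase will be expressed as t/A and later ones as (t−A)/(C−A), with means, standard deviations and cell numbers. The positive fraction of unsynchronized cells should approximate the fraction of the cycle occupied.

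A healthy knock-in will take precedence in any disagreement. Stages without signal will be labeled "not detectable," since faint pools can be missed and tags can alter targeting.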